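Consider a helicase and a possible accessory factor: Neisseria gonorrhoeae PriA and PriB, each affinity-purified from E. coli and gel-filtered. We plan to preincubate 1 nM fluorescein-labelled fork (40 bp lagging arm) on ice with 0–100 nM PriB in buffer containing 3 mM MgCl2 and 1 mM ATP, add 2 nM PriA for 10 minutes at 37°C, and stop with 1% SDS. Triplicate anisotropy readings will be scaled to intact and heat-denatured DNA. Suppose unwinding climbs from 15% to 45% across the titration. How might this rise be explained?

I first want to know whether anything besides strand separation could move this signal. Anisotropy falls when the labelled strand is released and tumbles more freely. Bound PriB would tend to raise it, which would look like less unwinding, and 1% SDS should strip both proteins off before the reading anyway. I see little room for a binding artefact.

Could the PriB preparation bring its own helicase? Its contribution would grow across the titration, just as supposed. To unwind an extra 30% of the forks, an enzyme about as active as PriA would need to reach a few nanomolar, or a few percent of the PriB. A much more active one could manage with less. But PriB is a small dimer, roughly 25 kDa, while the likely E. coli helicases are about 70 kDa or much larger. Affinity purification followed by gel filtration should separate them well, so I think this is unlikely.

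I also wonder whether PriB could melt the fork or simply keep released strands apart. A 40 bp duplex is very stable at 37°C in magnesium, and gonococcal PriB binds single-stranded DNA weakly, so melting is implausible. At subnanomolar strand concentrations, reannealing should take roughly tens of minutes to hours. Preventing it could add a little product, but tripling the yield would require two thirds of the product otherwise to have reannealed.

I would therefore read the rise as PriB stimulating PriA, giving about threefold more unwinding in ten minutes. Most likely PriB contacts PriA on the fork and increases productive loading or the chance of completing the 40 bp arm, although an endpoint cannot distinguish these. I would include 100 nM PriB with ATP but no PriA, expecting it to match intact DNA, and then use time courses, ideally under single-turnover conditions, to find which step improves.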